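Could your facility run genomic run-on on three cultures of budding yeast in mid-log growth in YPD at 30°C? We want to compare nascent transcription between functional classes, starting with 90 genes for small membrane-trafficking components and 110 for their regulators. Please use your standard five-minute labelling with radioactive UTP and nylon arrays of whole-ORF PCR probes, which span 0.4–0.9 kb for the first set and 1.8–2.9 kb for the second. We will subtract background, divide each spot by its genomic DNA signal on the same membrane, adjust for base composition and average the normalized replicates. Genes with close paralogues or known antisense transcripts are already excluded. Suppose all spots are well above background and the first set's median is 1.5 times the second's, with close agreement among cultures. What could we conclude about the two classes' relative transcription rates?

Strong spots and agreement among three cultures make noise an unlikely explanation, and the exclusions remove the main sources of misassigned signal. Dividing by genomic DNA corrects for probe amount and hybridizable length, while the composition adjustment handles unequal uridine content. What remains approximates the density of active polymerases averaged over each ORF. Reading that as a transcription rate requires density to relate to output in the same way in both classes.

The classes do not overlap in length, however, with midpoints near 0.65 and 2.35 kb. Any effect confined to a gene's ends will weigh much more heavily on the first. During labelling, polymerases can advance a few hundred nucleotides, so some carry their label beyond the probe. For a 300-nucleotide extension, that could cost a short gene roughly a fifth of its signal and a long gene about 6%. This works against the observed difference, but shows that normalization does not make length irrelevant.

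The beginning of the gene can push the other way. Polymerases need not be evenly spread, and slow early elongation or premature termination concentrates them near the 5′ end. Suppose, for illustration, that every gene produced transcripts equally often but gave three times as much signal per base over its first 300 bases. The short gene would average about 1.9 times the downstream level, and the long gene about 1.26. Their ratio would be 1.5 with no difference in output. Genomic DNA, labelled throughout, cannot correct this, and every culture would reproduce it.

The actual balance of these effects is unknown, so a biological difference remains possible. Adjusting for length within these 200 genes would not isolate it, because length and class are almost the same variable.

The result would establish higher normalized run-on signal in the first set, but not a higher transcription rate. The facility should run the assay with each class also compared against unrelated genes of matching length on the same membranes, and attribute to functional class only a difference that survives that comparison.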